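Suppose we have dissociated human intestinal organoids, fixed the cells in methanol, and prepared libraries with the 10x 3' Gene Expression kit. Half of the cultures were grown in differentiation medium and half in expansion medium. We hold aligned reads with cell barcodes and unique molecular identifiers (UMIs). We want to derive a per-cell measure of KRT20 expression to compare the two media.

In a probe assay such as Flex, a gene's expected count is abundance × (e1 + e2 + e3), where each e is one probe pair's efficiency. These can differ over a hundredfold, which is the reason to inspect per-probe means and consider averaging only the stronger probes.

The 3' kit, however, captures poly(A) tails, even in methanol-fixed cells. The expected count reduces to abundance × capture efficiency, with no probe terms to filter. We therefore count KRT20 UMIs per cell, normalize for library size, and compare the media across replicate cultures as usual.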